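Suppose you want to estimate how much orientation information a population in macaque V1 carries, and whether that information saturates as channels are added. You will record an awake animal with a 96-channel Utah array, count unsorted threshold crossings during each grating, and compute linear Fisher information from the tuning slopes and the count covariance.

**What would a hasty estimate get wrong?**

It would treat the whole covariance as neural. Without whitening, many crossings in these recordings coincide within ±0.5 ms despite 400 μm spacing, and count correlations are broadly higher.

**Why does that matter for saturation?**

Fisher information depends on the inverse covariance, so the curve could partly reflect how spikes were detected.

**What should come first?**

Whiten the filtered continuous voltages, multiplying them by the inverse square root of their background channel covariance. Coincidences largely disappear, while most channels keep their rates and waveforms. Then threshold, count and estimate information.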